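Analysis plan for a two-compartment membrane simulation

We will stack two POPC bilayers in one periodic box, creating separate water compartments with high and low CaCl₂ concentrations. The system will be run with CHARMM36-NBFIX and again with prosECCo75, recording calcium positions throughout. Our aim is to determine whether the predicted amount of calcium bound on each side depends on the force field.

The primary outcome will be direct contacts, because these models yield similar density profiles on POPC while NBFIX binds much less calcium. An ion will score as bound, once per frame, if any phosphate or carbonyl oxygen lies within 0.325 nm. For each compartment, we will divide the mean score total by the number of lipids in the two leaflets facing it. We will plot this against the concentration at that compartment's center. Conclusions about the force fields will rest on these values at matched concentrations, however closely the profiles overlap.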